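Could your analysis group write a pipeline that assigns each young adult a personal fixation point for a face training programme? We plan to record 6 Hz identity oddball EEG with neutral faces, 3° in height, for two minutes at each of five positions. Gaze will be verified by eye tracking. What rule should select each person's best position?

We would normally ask whether people look where they are told, but your tracking answers that. The harder issue is picking a winner among responses to tiny, short-lived images. These may offer too little usable detail for a strong response, and the largest of several weak measurements is often just the luckiest.

Your trainees could thus spend weeks practising at a point selected by noise. With 3° faces, the identity response is so reduced that only about one person in seven reaches significance at all five positions.

Please record with faces at least 6.7° tall, where detection plateaus. Our pipeline will first confirm that most participants exceed z = 1.64 everywhere. It will then flag positions whose baseline-corrected amplitude lies more than 2.5 scaled median absolute deviations above the person's median. Confirm those in a repeat session, and give everyone without a confirmed preference a provisional point just below the nasion.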